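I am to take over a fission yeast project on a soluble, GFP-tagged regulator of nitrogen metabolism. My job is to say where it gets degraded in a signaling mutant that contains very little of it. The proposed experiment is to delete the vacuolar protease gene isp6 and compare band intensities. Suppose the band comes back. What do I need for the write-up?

I need to image single cells first, with vacuoles stained, in wild type and mutant, each with and without isp6. In budding yeast missing the phosphatase Sit4, removing the vacuolar protease Pep4 strongly restores overexpressed Aly2-GFP, but in the cytoplasm, without vacuolar buildup. I can't assume that carries over to my species, but if it does, my band could return with no sign of vacuolar delivery. I'll name the vacuole only if I see entry and protease-dependent breakdown. Otherwise I'll write that the deletion raises abundance and assign no site.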